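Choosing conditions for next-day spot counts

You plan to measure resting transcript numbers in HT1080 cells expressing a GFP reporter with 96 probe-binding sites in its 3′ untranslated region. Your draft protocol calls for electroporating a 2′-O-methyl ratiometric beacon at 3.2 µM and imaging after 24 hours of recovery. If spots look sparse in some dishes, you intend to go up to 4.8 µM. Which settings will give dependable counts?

Problem: Both proposed doses change the quantity being measured. In this HT1080 reporter, 1.6–4.8 µM beacon raises mRNA and GFP protein at 24 hours, increasingly with dose. Overlap with fluorescence in situ hybridization (FISH) spots will not expose the rise, because both labels report the same enlarged pool.

Dose: Put 0.4–0.8 µM beacon in the electroporation mixture. This detects transcripts as well as higher doses do and leaves 24-hour expression without noticeable change. Going below that range misses more transcripts.

Timing: Count between 30 minutes and 5 hours after loading. At 0.8 µM in these cells, expect to miss about a quarter of FISH spots at 5 hours and over half by 24 hours. Sparse spots the next day therefore call for earlier imaging.

Shortcut to avoid: Do not keep the high dose and merely image sooner. It is not established that early counts escape the rise, and the extra probe buys no better detection.

Action: Rewrite the protocol for 0.8 µM and same-day imaging, for example at 2 hours. For any count required a day later, fix beacon-free cells and use FISH.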